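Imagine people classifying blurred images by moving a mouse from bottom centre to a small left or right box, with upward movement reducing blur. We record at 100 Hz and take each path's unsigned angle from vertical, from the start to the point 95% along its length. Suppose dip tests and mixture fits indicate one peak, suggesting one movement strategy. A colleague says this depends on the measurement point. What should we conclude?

I'll start by picturing where the cursor is after 95% of its journey. Every completed path ends in a small box, so with only 5% of the distance left, it must be in or near that box. The angle I'm measuring runs from the start to that point, which makes it essentially the bearing of the box. Assuming the boxes are placed symmetrically, dropping the sign folds left and right onto the same value.

Now I'll imagine two very different strategies. In one, a person decides immediately and heads diagonally to the answer. In the other, they move straight up to clear the blur, then turn sideways. Suppose, for rough illustration, that the box is one unit up and one across. The direct path gives 45°. The up-then-across path is two units long, so its 95% point is one unit up and 0.9 across, giving about 42°. These paths began 45° apart, yet I measure a difference of only 3°.

Could the tests still separate them? The scatter within each strategy would need to be well below that gap, and variation in landing position and final approach could easily be as large. I'd therefore expect one peak from either one strategy or two. The dip test and mixture fits receive the same compressed measurement, so their agreement adds little. Sampling at 100 Hz doesn't worry me, because it gives many points per movement and faster recording wouldn't change the geometry.

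I conclude that the colleague is right: a single peak at 95% mainly reflects the target layout and doesn't establish one strategy. I'd recompute the angle earlier, around a quarter to a third of path length, beyond the initial jitter but before the paths converge, and check neighbouring points and whole trajectories by blur level and participant. Separate vertical and diagonal clusters would support two strategies, but the present result leaves the number open.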